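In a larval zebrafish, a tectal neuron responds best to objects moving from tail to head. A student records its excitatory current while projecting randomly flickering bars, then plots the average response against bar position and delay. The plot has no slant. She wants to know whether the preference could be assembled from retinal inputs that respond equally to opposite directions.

Question 1. How does her plot arise?

Each bar excites many retinal inputs with overlapping fields, and the electrode adds their currents. An orderly change in kinetics survives as a slant, but individual widths and surrounds are obscured.

Question 2. Could inputs with identical kinetics still explain the preference?

Yes. A moving object reaches a wide field well before reaching its center. If fields enlarge along the preferred path, later inputs get a head start and overlap more with earlier ones. Orientation and surround differences can also align responses. In models these effects approach those of kinetics, although that does not establish them in fish.

Question 3. What should her main experiment be?

She should image glutamate at separate inputs during bar noise at several angles, continuing until both halves of the data agree. She should relate each input's timing, width, long axis and surround to its receptive field position, predict unused motion trials from the summed fits, and remove one difference at a time. Inherited direction tuning and inhibition require additional tests.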